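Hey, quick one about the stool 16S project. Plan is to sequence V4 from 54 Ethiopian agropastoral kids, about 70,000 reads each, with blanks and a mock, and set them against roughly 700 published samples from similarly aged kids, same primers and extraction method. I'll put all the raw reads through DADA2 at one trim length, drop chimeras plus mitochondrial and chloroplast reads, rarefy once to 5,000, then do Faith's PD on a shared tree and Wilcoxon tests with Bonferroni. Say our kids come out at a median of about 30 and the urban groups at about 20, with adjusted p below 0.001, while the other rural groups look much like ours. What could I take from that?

Rarefying keeps about 7% of each Ethiopian library, so chance decides whether some rare taxa appear. A taxon at 0.1% abundance expects five reads and is detected over 99% of the time, while one at 0.01% is detected about 40% of the time. However, many such gains and losses average out, and rare variants often share branches with taxa already counted. Redrawing would move a sample's Faith's PD by roughly one unit, and the median of 54 children by a few tenths. Against a ten-unit gap, that is negligible, and the same sampling applies to every group. Diversity will not have saturated at 5,000 reads, so the values describe that depth only.

Differences between studies could be more systematic, since storage, sequencing runs and original depth can affect which variants DADA2 retains. To explain the result, though, they would need to add about 50% to PD and track rural versus urban living across datasets. Shared primers, extraction, trimming and tree remove the main sources of such bias, and independently sampled rural groups showing similar values argue against an artefact peculiar to the new run.

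The straightforward reading holds. At 5,000 reads, these children have about 50% greater gut phylogenetic diversity than the urban children, and broadly resemble other rural populations in that measure. This supports an association with rural living, without identifying diet, livestock contact or antibiotics as the cause, or implying that the rural groups carry the same taxa.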